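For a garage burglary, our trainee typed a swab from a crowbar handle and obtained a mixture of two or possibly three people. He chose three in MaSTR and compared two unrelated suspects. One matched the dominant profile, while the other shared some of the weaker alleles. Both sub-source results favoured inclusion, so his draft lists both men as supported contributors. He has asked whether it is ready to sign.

It is not ready. He should confirm the software's definitions and report the Overall ("sub-sub-source") likelihood ratio under both contributor counts. That figure multiplies locus ratios within each fixed position and then averages over positions, so it addresses whether a man contributed anywhere. His figures are Simple ratios, which ignore position. The dominant donor's result should barely change, but the second man's could drop by orders of magnitude. With one contributor too many, even an uninvolved person can be expected to score above 1 on Simple, while generally staying below or near 1 on Overall.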